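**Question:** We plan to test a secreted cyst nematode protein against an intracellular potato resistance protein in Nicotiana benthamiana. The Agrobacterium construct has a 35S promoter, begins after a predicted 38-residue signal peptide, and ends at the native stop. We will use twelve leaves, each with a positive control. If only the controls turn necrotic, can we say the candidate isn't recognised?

**Best answer:** You would be judging a protein by what remains after a single subtraction, and subtractions often take more than intended. Stripping lipids from brain tissue also swells it and can remove iron, so lipids probably get too much credit for the MRI contrast lost. Your cut targets export, but might also cost residues that stabilise the protein or let the receptor detect it. Green leaves could then conceal a true match.

With rust effectors, an unusually long predicted deletion can destroy recognition that shorter ones retain, although leaving the protein intact can also fail. Whether nematode proteins behave similarly needs checking. Obtain the full spliced sequence, consult a second predictor, and compare deletions of 0, 20, 26, 32 and 38 residues, plus any alternative site. Run them in one vector, with and without the resistance gene, before reporting a negative.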